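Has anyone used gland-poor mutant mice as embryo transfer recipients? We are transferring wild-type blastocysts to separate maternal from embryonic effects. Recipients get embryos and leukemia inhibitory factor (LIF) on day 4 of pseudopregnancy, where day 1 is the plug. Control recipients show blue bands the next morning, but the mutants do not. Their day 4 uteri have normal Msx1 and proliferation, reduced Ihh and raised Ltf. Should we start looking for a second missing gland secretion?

Try moving the LIF injection first. Your Ihh and Ltf values suggest a blunted progesterone response, so the recipients may still be priming when the protein arrives. Msx1 and proliferation can look normal during such a delay.

Run Ihh, Hdc, Fst and Ltf on mutant uteri from days 4 and 5 of pseudopregnancy, using day 4 controls as the reference. If the mutants catch up, leave the transfer unchanged and inject 50 µg LIF intraperitoneally at 09:00 on day 5. Read blue bands on day 6 and verify them with COX2 staining. Collect vehicle-injected mutants that same day, as some may implant without help. If the markers never recover, I would not expect waiting to work.

Attachment does not guarantee normal decidualization. If Bmp2 and Wnt4 are low at equal times after attachment, test longer priming through diapause, using ovariectomy and daily progesterone followed by estradiol plus LIF.

The one-day lag is known from just one mutant line, so let your recipients' markers set the day.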